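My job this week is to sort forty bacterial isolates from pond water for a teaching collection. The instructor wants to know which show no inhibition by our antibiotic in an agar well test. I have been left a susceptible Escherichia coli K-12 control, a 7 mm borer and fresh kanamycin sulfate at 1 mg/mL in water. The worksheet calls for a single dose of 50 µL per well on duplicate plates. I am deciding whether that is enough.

A blank at one high dose speaks for lower doses only if zones do not shrink as the dose goes up. That can fail with hydrophobic peptides delivered from organic solvent, which may inhibit at low loadings and show nothing at high ones. My compound is kanamycin sulfate in water. It is freely soluble at this concentration and gives the familiar increase in zone size with dose, so I have no reason to search for activity hiding at lower amounts.

I'll follow the worksheet. Each well gets 50 µL, which is 50 µg. I'll keep agar depth, inoculum density and incubation consistent, put a water well on every plate and run the K-12 control with each batch. Once the lawns have grown evenly and the control shows a clear zone, I'll measure diameters and repeat any duplicates that disagree.

Isolates that grow right to the well edge on both plates will be recorded as not inhibited by 50 µg under these conditions. That answers the instructor's question.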